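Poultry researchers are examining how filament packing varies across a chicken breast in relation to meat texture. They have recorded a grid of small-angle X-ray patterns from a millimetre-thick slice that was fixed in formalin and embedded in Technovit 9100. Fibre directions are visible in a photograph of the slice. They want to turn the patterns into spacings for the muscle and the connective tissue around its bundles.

The decisive detail is Technovit 9100, which can shrink the filament lattice by about 30% and abolish collagen's peaks altogether. Diffraction requires a repeating contrast in electron density, whose survival cannot be inferred from mechanical strength or from treatment with ethanol alone.

A hexagonal lattice scatters perpendicular to the fibres at q₁₀ = 2π/d₁₀ and q₁₁ = √3q₁₀. Replacing d with 0.7d multiplies both positions by about 1.4 and preserves their ratio. Peaks near 0.17 and 0.30 nm⁻¹ therefore leave their native windows for roughly 0.25 and 0.43 nm⁻¹. Refine those starts on equatorial sums, fit two broad Gaussians plus background per pixel, verify ratio and direction, and report 2π/q as processed spacings.

Collagen's axial repeat gives q = 2πn/D, with D near 64–67 nm. Fit orders five and six only if meridional sums reveal that series, since collagen can be present without it.

The factor 0.7 is a tentative bovine value. Check it against unprocessed chicken, and scan a piece taken just before embedding to locate any loss.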